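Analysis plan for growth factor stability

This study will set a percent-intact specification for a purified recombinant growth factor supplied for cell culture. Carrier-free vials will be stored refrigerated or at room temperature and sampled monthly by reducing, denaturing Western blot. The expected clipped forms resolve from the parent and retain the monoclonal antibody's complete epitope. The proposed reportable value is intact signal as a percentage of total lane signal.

Each band's intensity arises from the amount of that form and the signal it yields per molecule. That yield differs widely among epitope-bearing forms of purified junctophilin-2, possibly through differences in antibody binding. Any similar behavior in this product could pass degraded vials or fail good ones.

Before limits are set, a partially degraded sample containing the storage-related forms will be run at three dilutions for both Coomassie staining and blotting. Bands will be identified by mass spectrometry. Stain intensities will be divided by sequence-calculated masses to estimate relative molar amounts, and clipped-to-intact ratios will be compared between methods.

If the ratios agree within assay precision, raw fractions will be reported. If not, calibration will be evaluated by dividing each band by its response factor, defined as blot signal per relative mole. Acceptance of the factors will depend on their reproducing the stain's ratios in an independently degraded sample. Another antibody will be screened if any form is barely detected.

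Interim reports will trend each band only against its own starting value, and the specification will be set once raw or calibrated ratios pass the comparison.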